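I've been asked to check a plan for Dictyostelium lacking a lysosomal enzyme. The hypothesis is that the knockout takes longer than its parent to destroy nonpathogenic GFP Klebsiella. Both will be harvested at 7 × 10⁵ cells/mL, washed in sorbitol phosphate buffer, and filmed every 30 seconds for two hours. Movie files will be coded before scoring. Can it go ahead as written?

Scorer bias would be the usual objection, but coding the files deals with that. What catches my eye is the very rapid baseline, since a reference near one end of a scale hides changes towards that end. At this density the parent takes 3–5 minutes. If we wanted faster killing, we could miss it, and I'd slow the control by growing both lines to 2–5 × 10⁶/mL.

We are looking for a delay, however. That moves away from the limit, into two hours of available recording, and a quick parent makes lingering bacteria conspicuous.

I'll approve the plan unchanged. We'll harvest both lines at 7 × 10⁵/mL, run the parent in every experiment, and draw Kaplan–Meier curves from engulfment, censoring bacteria still glowing when tracking stops. Each independent experiment will count as one replicate.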